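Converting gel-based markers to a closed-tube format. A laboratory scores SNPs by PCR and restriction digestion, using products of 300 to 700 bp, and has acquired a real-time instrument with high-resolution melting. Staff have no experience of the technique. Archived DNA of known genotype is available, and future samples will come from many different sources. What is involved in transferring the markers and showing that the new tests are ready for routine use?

Expect to redesign most primers, because a single base change is hard to resolve in products of 300 to 700 bp. Start with one or two easy markers so that staff learn on something that works.

1. Design two or three primer pairs per SNP, giving products of 50 to 120 bp with primer melting temperatures near 60 °C. Avoid neighbouring variants and paralogues, and preview the curves in uMelt. Check the whole length of both primers, since even a 5' mismatch can sometimes weaken one allele's amplification and make a heterozygote resemble a homozygote. A/T and C/G SNPs often give nearly indistinguishable homozygotes.

2. Calibrate the instrument and run one sample across a plate to check uniformity. Use an HRM master mix with a saturating dye such as EvaGreen.

3. Optimise on archived DNA, starting with 10 to 20 ng template, 200 to 300 nM primers, 40 cycles and an annealing gradient. Denature and cool to form heteroduplexes, then melt from 65 to 95 °C in roughly 0.1 °C steps. Look for one product and Cq values below 30.

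4. Challenge each assay with the expected sample types, extraction methods and DNA amounts. Varied sources are your main risk because salts shift the curves, so standardise extraction and buffer where possible, including for controls.

5. Write down and fix the analysis settings, acceptance limits and repeat rules before validation.

6. Test perhaps 50 to 100 independent samples blind, covering every genotype and your range of source populations, with repeats across days and operators. Reasonable targets are at least 99% concordance and a 95% call rate. No errors in 60 samples supports an error rate below about 5% at 95% confidence, while 1% takes 300. Sequence disagreements, since incomplete digestion may have made the original call wrong. Also sequence samples with a reproducible extra heterozygote shape, using your old primers if they flank the new ones. If a primer site varies, switch to a spare pair that avoids it and revalidate.

7. Run both methods together for the first few batches, and keep all three genotype controls and a blank on every plate.

Where homozygotes overlap, retest them mixed with a known homozygote before PCR, so that the opposite genotype forms heteroduplexes. For stubborn markers or persistently variable DNA, an unlabelled probe or TaqMan assay is usually the better choice.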